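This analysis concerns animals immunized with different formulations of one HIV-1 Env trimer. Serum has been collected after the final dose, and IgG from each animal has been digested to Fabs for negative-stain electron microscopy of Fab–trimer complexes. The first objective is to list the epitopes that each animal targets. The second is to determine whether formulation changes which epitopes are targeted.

Every animal will be mapped separately on two probes: the immunogen and a related, native-like heterologous trimer. The immunogen alone can miss antibodies, particularly at conserved gp41 sites, and so create false group differences. The heterologous probe can in turn miss gp120 responses. Incubation conditions will be identical and particle counts similar throughout. An epitope detected on either probe will enter that animal's minimum repertoire. Groups will then be compared on each probe and on the combined calls. Differences that vanish on combining will not be attributed to failed elicitation, and negatives will read "not detected with these probes."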